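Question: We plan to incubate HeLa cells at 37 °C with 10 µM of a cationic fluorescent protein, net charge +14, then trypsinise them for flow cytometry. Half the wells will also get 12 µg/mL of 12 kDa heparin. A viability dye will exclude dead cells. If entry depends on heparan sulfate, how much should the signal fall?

Best answer: Leaky cells often spoil these measurements, but your viability gate covers that.

Notice instead that your decoy has multiple binding sites and too many takers. Such decoys can assemble their partners into large complexes, which have their own way into cells.

Dividing the chain's charge, about 55, by 14 suggests four sites, and you have ten proteins per chain. If yours clusters, the signal could go up, and you might wrongly dismiss heparan sulfate.

Under such conditions heparin can raise a homeodomain's uptake severalfold, probably through endocytosis of aggregates. However, low doses inhibit another cationic peptide, so nobody can promise you even a direction. Run 0, 3, 12, 30, 100 and 200 µg/mL, using the top two as competition controls. Check protein alone and low-dose and high-dose mixtures by dynamic light scattering. Blame aggregates for an increase if it coincides with particles, disappears with a 20-residue heparin fragment, and becomes inhibition when treated and control wells are both at 4 °C.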